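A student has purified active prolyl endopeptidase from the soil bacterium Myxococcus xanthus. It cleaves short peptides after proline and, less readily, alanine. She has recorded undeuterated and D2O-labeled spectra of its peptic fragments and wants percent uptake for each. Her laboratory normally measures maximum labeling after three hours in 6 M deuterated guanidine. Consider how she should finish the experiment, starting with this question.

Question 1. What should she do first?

She should saturate one folded aliquot with an active-site inhibitor, verify inactivity, and then deuterate it in guanidine alongside an uninhibited aliquot.

Question 2. Why might the normal procedure fail?

Even this short-substrate enzyme may digest itself in denaturant, eliminating fragments containing proline or alanine. Evidence is sparse, so she should check whether inhibitor rescues them.

Question 3. Which aliquot supplies each maximum?

The inhibited one covers fragments prone to cleavage. The uninhibited one covers the catalytic fragment, if it survives, because covalent inhibitor attachment can shift that fragment's mass.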